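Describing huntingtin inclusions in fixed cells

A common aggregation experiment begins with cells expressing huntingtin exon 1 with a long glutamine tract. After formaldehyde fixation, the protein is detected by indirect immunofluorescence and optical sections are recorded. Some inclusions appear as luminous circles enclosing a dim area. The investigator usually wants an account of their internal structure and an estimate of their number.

An antibody maps the places where its epitope is available, which may be only some of the places containing the protein. Clones recognizing the C-terminus, or the mixed stretch between the proline repeats, tend to mark diffuse protein and inclusion surfaces. Clones recognizing the repeats themselves can mark the interior of those same inclusions. A circle alone therefore demonstrates neither a cavity nor a barrier.

Before interpreting or counting, apply one antibody of each kind to the same specimen, choosing different host species. Use untransfected cells to establish background, and avoid epitope retrieval because it may modify the contrast being examined. Draw a line through every inclusion visible in either channel, compare the two intensity profiles, and record whether each antibody gives a ring, a filled body or no label.

Where one signal occupies the other's dark center, wholesale exclusion of antibodies is unlikely, and the finding is reported as a difference in epitope availability. Where several clones all give circles, the cause remains undecided. These tendencies rest on limited, mostly qualitative imaging, and penetration may still matter in other preparations.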